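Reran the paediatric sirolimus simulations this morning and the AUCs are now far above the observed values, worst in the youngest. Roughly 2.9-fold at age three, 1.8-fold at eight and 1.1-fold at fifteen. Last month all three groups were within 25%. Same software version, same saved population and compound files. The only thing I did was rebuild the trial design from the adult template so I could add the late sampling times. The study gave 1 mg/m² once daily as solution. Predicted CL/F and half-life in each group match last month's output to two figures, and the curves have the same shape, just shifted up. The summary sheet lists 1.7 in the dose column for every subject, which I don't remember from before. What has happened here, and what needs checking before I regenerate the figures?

The rebuilt trial is almost certainly giving everyone a flat 1.7 mg, probably the template's adult equivalent of 1 mg/m². Typical surface areas at your three ages are 0.6, 0.95 and 1.6 m², giving overdoses of about 2.8, 1.8 and 1.1-fold, which closely match your errors. Unchanged CL/F and half-life also point to dose.

Set the dose to 1 and the units to mg/m², then check that:

- Each subject's administered dose in mg equals their surface area.
- The template hasn't changed the formulation, prandial state, dosing interval, number of doses, ages or sex ratio.
- The simulation covers your late samples, and the AUC window still matches the study's.

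For quick confirmation, multiply each current AUC by that subject's surface area divided by 1.7. Both this and the rerun should recover last month's results.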